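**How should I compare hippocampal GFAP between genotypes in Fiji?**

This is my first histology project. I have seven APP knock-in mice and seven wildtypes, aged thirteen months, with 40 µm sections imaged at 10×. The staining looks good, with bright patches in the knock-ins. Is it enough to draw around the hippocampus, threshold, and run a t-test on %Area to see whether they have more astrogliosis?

**Best answer:** Those patches need their own measurement. If astrocytes between them have lost GFAP, your knock-ins could have a smaller %Area than controls even with obvious local gliosis.

Keep your calibrated 8-bit images and use one threshold for everything. Add ROIs for dentate gyrus, CA and stratum lacunosum-moleculare, and measure positive area. Now open Analyze Particles on the same binary image, enter 1400–Infinity µm², leave circularity alone, and select Show: Masks. Don't use Watershed or Fill Holes. Try this on a few images, make sure patches stay and most individual cells go, then stop adjusting. Measure the output with the same ROIs.

Sum over seven or eight matched sections per mouse and take 100 × positive area / ROI area. The original mask gives total coverage, and the filtered one gives clustered coverage. Show both for each ROI, since one can climb while the other drops, and account for litter and multiple comparisons.

Not every lab sees that split, and most find higher totals, so check overlays and see whether your answer survives small changes in settings.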